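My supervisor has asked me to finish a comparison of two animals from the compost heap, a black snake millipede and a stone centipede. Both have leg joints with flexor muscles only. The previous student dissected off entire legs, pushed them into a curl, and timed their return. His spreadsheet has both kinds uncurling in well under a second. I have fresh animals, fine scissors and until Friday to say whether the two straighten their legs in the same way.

A quick write-up would declare both legs elastic, and it could be wrong about the millipede and therefore about the whole comparison. Taking a leg off only disconnects the trunk. A tightly tapered coxa may still hold the hemolymph in, so curling the leg builds the very pressure that uncurls it. Matching speeds cannot tell me whether the causes match.

So each species gets its own full series. I want flaccid muscles, which means ethyl acetate vapor, immediate dissection and buffered saline. The ethanol specimens are useless here because their muscles have shortened. I'll sketch each coxal opening and keep the curl consistent on camera.

First I'll record legs still on the animal, with the trunk left alone and then compressed. Second, I'll remove them with their coxae and run consecutive trials, watching for the progressive slowing that a leak might cause.

Most of my time belongs to the next two stages. Third, I'll take off the coxa. A leg that relies on enclosed fluid should slow at once, perhaps by tenfold or more. Fourth, I'll reduce the leg to one joint between two open half-segments. That piece cannot hold pressure, so brisk opening would argue for a spring. Fifth, wherever opening survives, I'll sever the ventral membrane, protect the dorsal hinge, and see whether the movement goes.

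My guess is that the millipede will falter at the third stage and fail at the fourth, while the centipede will keep going until the fifth. In that case I'll report probable local hydraulics in one and membrane elasticity in the other. If Friday arrives with only whole legs tested, I can claim passive extension that needs no trunk pressure, with local pressure the likely explanation wherever the coxa is narrow.

I must stay modest, since the idea has little direct evidence and scissors do damage. Time ratios won't apportion force, and live animals might add trunk pressure or ground contact. A firm answer needs torque measured through the joint's range with pressure held at known values.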